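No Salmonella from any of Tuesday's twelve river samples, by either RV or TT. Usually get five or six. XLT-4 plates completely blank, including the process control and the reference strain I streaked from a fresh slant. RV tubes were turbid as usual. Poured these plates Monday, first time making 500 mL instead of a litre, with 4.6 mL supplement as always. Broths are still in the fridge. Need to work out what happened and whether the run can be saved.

I doubled the supplement: 4.6 mL is for a litre, so 500 mL needed 2.3 mL. The excess Tergitol very likely stopped growth. The reference strain never went through enrichment, so its failure points to the plates. The run can probably be saved, since Salmonella generally survives several days in refrigerated broths.

1. I'll discard Monday's plates and pour more with 2.3 mL per 500 mL, heating just to a boil without autoclaving.
2. Today I'll mix and restreak every RV and TT, including the process control, using XLD or chromogenic agar if that's ready sooner. I'll incubate at 35 to 37°C and read at 24 and 48 hours.
3. I'll keep back one Monday plate and streak the reference strain on it, a new plate and nonselective agar. Failure on Monday's alone confirms the bad batch. If both XLT-4 plates fail, I'll suspect the base or supplement and use XLD. If all three fail, I need another slant.
4. If the broths have been cold beyond about 72 hours, I'll also subculture into fresh RV and TT overnight and plate again.

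Tuesday's blanks go down as invalid. If the process control comes through, I'll report the replating with the hold noted. Otherwise, confirmed positives stand and the negatives need resampling. I'll also add the 500 mL amounts to the recipe and test each batch before use.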